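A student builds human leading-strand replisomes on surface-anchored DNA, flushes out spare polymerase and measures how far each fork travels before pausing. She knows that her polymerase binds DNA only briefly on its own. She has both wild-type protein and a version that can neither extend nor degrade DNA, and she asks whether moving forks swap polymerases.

Most people would add the dead version and expect shorter runs.

1. Why might that fail? The helicase may retain the resident polymerase despite its brief solo lifetime. Dead enzyme may also stabilize the helicase, lengthening runs.

2. What should she compare? She needs buffer, wild-type and dead enzyme, with protein concentrations matched. Equal lengthening suggests stabilization, while shorter runs with dead than wild-type suggest swapping.

3. What distinguishes displacement from later replacement? Only displacement can push runs below the buffer baseline, because replacement follows a run that has already ended.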